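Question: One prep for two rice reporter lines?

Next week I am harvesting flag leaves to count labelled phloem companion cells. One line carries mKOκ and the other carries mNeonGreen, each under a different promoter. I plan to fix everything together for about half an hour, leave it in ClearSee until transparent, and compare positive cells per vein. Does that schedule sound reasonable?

Best answer: Your counts could end up reflecting which protein survives clearing. Half an hour risks underfixing mKOκ, so give it 1.5 hours under vacuum in fresh 4% formaldehyde plus 0.1% Silwet L-77, cycling five times at first and then quarter-hourly.

Neither scraping nor an overnight fix adequately rescues mNeonGreen. For a direct comparison, scrape both lines and image them alive in PBS, or replace that reporter. If you choose mClover3, it requires scraping and then three hours of fixation. These recommendations are only qualitative, so check cleared pieces against live ones from the same leaf.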